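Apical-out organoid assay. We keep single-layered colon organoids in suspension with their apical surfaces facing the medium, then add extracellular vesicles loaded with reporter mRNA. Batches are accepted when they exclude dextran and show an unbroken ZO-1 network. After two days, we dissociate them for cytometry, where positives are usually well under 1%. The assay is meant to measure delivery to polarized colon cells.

1. Image intact organoids by confocal microscopy first. Even sealed organoids may carry unpolarized cells outside, which dissociation mixes in.
2. Reslice through every positive in XZ and YZ, because simply scoring the outermost cells favors these passengers.
3. Log cells sharing the wall's junctional belt separately from those outside it. Only the former, divided by all wall cells, give the integrated fraction.
4. Compare undosed organoids, fix some sooner, and examine rinses for shed positives. Outer cells may have received cargo in the wall before being expelled, and the artifact remains unconfirmed in this format.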